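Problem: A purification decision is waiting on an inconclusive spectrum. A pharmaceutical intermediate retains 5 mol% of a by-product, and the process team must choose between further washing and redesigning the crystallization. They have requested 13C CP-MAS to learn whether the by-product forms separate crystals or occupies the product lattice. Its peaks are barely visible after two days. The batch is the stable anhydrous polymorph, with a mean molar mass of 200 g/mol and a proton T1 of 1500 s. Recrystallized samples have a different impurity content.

Likely cause: The protons recover so slowly that two days allow fewer than a hundred optimally spaced scans. Missing peaks therefore support neither process option, and tripling the signal-to-noise would take eighteen days.

Remedy: Ball-mill an analytical portion dry with copper(II) chloride. The paramagnetic salt need not be crystallized into the product. Vigorous milling with it can lower T1 to roughly a second while retaining the crystal form, improving sensitivity as the square root of the reduction.

1. Take a diffraction pattern and retain untreated powder.
2. Add 1.6 mol% anhydrous CuCl2. Multiply the sample mass by (134.45/M) × 0.016/0.984, where M is the mean molar mass. A 300 mg portion needs 3.3 mg.
3. Run the mill at 30 Hz for 30 minutes without solvent.
4. Inspect a second pattern for extra reflections, a diffuse halo or peak movement, which can signal altered guest content. If you find any, treat another portion less vigorously.
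5. Determine T1 by saturation recovery, using log-spaced points from 0.01 to 30 s and a few far longer ones to expose undoped material. If recovery is still sluggish, extend the milling or add copper, then verify structure and linewidths again.
6. Acquire overnight with a recycle delay of 1.3 T1.
7. Compare the minor peaks with those of identically treated pure by-product. Matching shifts favour separate crystals, which washing may remove. Distinct sharp peaks suggest lattice incorporation, which points towards changing the crystallization.

Before deciding: Milling can itself mix components or change their populations, even when diffraction looks the same. Corroborate the assignment on untreated powder, for example by assaying successive partial dissolutions.

Limits: The conditions come from a single system and are not optimized, and the separate contributions of copper and milling are unknown. Solvates, metastable forms, readily amorphized solids and compounds that react with copper may be unsuitable.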